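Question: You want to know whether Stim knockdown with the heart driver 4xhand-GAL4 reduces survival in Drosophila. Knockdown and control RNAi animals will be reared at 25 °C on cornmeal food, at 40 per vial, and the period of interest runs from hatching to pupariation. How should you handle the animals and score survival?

Model answer: Unequal crowding could bias survival, but density is matched.

The design does depend on a tissue label, and such labels can include other cells whose effects are then misassigned. In cold-exposed mouse brown fat, dendritic cells sharing the marker F4/80 probably account for much apparent macrophage division.

In adult flies, this knockdown damages wings, probably because hand is active in the wing hearts, and inflates the cardiac lifespan deficit about 2.5-fold. For that to happen, the animal needs expanded wings that can tear or stick. Larvae have only internal wing discs, and scoring ends before any adult emerges.

Use the standard viability assay. Transfer newly hatched larvae into replicate vials, leave them undisturbed, and count puparia daily until no more appear. Compare the proportions pupariating between genotypes, treating each vial as a replicate.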